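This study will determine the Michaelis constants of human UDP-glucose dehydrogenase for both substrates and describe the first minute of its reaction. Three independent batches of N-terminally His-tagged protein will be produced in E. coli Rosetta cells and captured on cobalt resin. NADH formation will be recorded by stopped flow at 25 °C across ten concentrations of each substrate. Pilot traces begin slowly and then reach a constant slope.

The usual approach of fitting rates from gel-pure enzyme overlooks copurified UDP-4-keto-xylose, which survives dialysis and gel filtration, creates the lag and inflates Km. We will therefore wash each batch on the column with glycerol-free 50 mM sodium tetraborate, 100 mM NaCl, pH 9.2, until the 260 nm peak passes. After elution and dialysis, we will scan a concentrated aliquot, boil it for one minute and scan the cleared supernatant. Batches will enter the analysis only if the lag is absent and nucleotide (supernatant A262/9,820) per subunit ([original A280 − supernatant A280]/50,600) approaches zero.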